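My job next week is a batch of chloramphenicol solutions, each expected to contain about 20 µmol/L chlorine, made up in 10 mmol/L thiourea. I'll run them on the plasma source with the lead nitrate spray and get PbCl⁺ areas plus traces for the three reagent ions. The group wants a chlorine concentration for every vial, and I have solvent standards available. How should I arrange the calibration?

Ten millimolar sounds like a lot of matrix, so I should think about when matrix matters here. The troublesome case is glyphosate at around 500 µmol/L phosphorus. There the reagent ions sink much further at the apex than the PbCl⁺ area does, and using their loss as a correction gives too much chlorine. For such samples I would compare blank-corrected chlorine spikes in matrix and solvent.

My matrix is thiourea, though. At 10 mmol/L, with chlorine near 20 µmol/L, it barely changes either PbCl⁺ or the reagent ions. There is no appreciable loss to correct, and spiking every vial would only lengthen the run.

The reagent ion traces come with the data anyway, so I'll glance at them. An unexpected dip would still be a fair warning that matrix was reaching the ionization region.

I'll run a blank and solvent standards bracketing 20 µmol/L, fit PbCl⁺ area against concentration, subtract the reagent blank and report every vial from that ordinary external calibration.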